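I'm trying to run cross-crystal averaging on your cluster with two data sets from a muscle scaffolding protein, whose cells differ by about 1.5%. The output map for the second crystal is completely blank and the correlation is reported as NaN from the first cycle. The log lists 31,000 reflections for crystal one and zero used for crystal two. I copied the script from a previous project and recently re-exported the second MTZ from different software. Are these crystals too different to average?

No, a 1.5% difference is fine for averaging. Zero reflections used means crystal two's data are not getting in, which explains both the blank map and the NaN. Most likely, the old script's column labels don't match the re-exported MTZ.

Run mtzdump or phenix.mtz.dump on both files, then check these in order:

1. Compare the labels with the script's assignments for crystal two. FP and SIGFP may now be F and SIGF, or F-obs and SIGF-obs. Edit the script to match exactly.
2. Check that you have amplitudes (type F) and sigmas (type Q) containing real values. If the export gave intensities, convert them with ctruncate. If the script expects phases and weights, confirm that they survived and that the weights aren't all zero.
3. Look for leftovers from the previous project, especially file paths, resolution limits and sigma cutoffs.
4. Check the free-R convention. CCP4 usually marks the test set with 0, whereas CNS-style files use 1, so a mismatch can exclude most or all of the data.
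5. Confirm the cell and space group in the header.

Rerun a single cycle and look for a sensible reflection count and a finite correlation. If it still reads zero, regenerate the MTZ from the scaled data by your original route. Before the full run, make sure the masks and operators also belong to this project.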